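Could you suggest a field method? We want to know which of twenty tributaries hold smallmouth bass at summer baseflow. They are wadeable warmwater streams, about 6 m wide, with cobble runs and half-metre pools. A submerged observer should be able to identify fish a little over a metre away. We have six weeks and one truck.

You have a mobile target and conditions that look poor for watching it. That makes capture seem safer, but an obvious weakness in one method doesn't establish the strength of another. Capture can fail unnoticed, possibly because the animals get out of the way.

With a small seine, each such failure could remove an occupied tributary from your list. Cloudier water lowers seine detection too, and your pools give the net no benefit, whereas snorkel detection improves with depth up to about 0.4 m.

So use snorkelers, who tend to find bass more reliably than a 3 m seine even at about 1 m visibility. Cover reaches of 100 to 200 m, working upstream at roughly 2 m per minute, on at least two dates. Measure visibility each time, and turn to capture if it drops below 1 m.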